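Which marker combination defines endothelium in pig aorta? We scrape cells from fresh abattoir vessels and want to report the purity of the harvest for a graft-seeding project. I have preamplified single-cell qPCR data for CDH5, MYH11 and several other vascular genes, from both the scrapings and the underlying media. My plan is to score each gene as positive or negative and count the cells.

Score MYH11 by level. Preamplification can reveal traces in genuine aortic endothelium, so requiring negativity could make a good harvest look worthless. This rests on limited mouse evidence, so check it by plotting MYH11 Ct in CDH5-positive cells against your medial cells. If candidates are broadly weak and clearly separated, place a cutoff in the gap, starting midway between the medians. Count those with later or undetected signals as endothelial once independent genes agree: ADGRF5 and ADGRL4 should be present, and LGR6 and MRGPRF low or absent. Verify that these markers distinguish the lineages in pigs.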